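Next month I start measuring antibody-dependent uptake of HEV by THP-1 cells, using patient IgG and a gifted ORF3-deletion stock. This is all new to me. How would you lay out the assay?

First check that IgG can reach the capsid in your stock. PLC/PRF/5 cells can release ORF3-deleted virus still quasi-enveloped, which would make positive IgG look inactive. Ask which cells made it and whether it's medium or lysate, and compare anti-ORF2 immunocapture with and without detergent, since other sources may differ. If it's masked, strip with 1% sodium deoxycholate for 2 hours at 37°C, remove detergent by 50 kDa ultrafiltration, requantify, and check identically processed virus-free medium for THP-1 toxicity. Alternatively, request gradient-purified naked particles, which also removes competing soluble ORF2.

1. Seed 100,000 cells per 48-well-plate well with 25 to 50 ng/mL PMA for 48 hours, then rest for 24 hours.
2. Incubate virus, initially 10 to 100 genome copies per cell, with tenfold IgG dilutions from 100 to 0.001 µg/mL for an hour at 37°C. Enhancement can peak at intermediate concentrations.
3. Add to triplicate wells for two hours at 37°C under your approved containment, with a parallel 4°C plate for binding.
4. Wash, trypsinise to remove surface virus, wash again and extract RNA. Trypsinised 4°C wells show the residual background.
5. Measure HEV by RT-qPCR, normalise to a housekeeping gene, and report fold change over matched seronegative IgG across three runs.

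Include virus alone, uninfected cells, and Fc receptor blockade with anti-CD32 and anti-CD64 to establish Fc dependence. Use serum-free or low-IgG medium during uptake.

Pilot one strongly positive IgG first. If antibody-independent uptake is high, try undifferentiated THP-1 cells. This measures internalisation, so productive infection would need a separate readout.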